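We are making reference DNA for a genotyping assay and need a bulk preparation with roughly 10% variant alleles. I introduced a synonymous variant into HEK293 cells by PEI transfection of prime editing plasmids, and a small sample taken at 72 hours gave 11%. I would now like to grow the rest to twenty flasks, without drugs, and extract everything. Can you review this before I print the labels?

Labels based on that early sample would probably overstate the variant content. Even a neutral edit tends to become rarer after 72 hours in PEI-transfected HEK293 pools, apparently because heavily transfected cells suffer toxicity. Lagging by just one division would nearly halve your value. The true loss is poorly established, so proceed as follows.

1. Genotype every third day until readings stabilize, record late divided by early as retention, and assign the label from the final DNA batch.

2. Before deciding the variant is harmful, compete recovered edited cells 1:1 against unedited and, separately, parental cells for twelve days. Sort them if you have a marker for the edit; otherwise use several genotyped clones. Constant proportions point toward transfection damage.

3. If the pool ends below specification, repeat with a milder reagent.

4. If that fails, use piggyBac carrying the guide and an editor linked to puromycin resistance by P2A, under continuous selection. Choose CAG, since CMV can perform badly after integration. Investigate weak editing by checking editor expression first and guide design second.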